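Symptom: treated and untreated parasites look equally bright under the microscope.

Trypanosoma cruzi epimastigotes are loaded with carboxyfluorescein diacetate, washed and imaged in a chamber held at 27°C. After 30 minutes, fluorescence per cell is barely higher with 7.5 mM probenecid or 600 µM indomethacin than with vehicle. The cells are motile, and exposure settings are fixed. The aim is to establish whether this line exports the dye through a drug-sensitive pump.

Likely cause: The chamber may be too cool to reveal inhibition. Although epimastigotes grow well at 27°C, these drugs can shift several times more cells above control brightness at 37°C, probably because untreated cells empty faster.

Remedy: Repeat at 37°C with a matching 27°C chamber. Load with 5 µM dye for 30 minutes, wash into prewarmed, dye-free medium, and image immediately and 30 minutes later. Maintain the assigned temperature and your present drug doses throughout. Include 200 µM MK-571 as the strongest reference inhibitor. To test energy dependence, pretreat for an hour with 40 mM azide, keeping those cells and their controls in glucose-free PBS.

Count cells exceeding the 95th percentile of their own temperature's control, then subtract the control percentage. Use fresh fields to limit bleaching.

Checks: Compare the initial images for loading differences, and confirm viability for each treatment at 37°C. Warming does not improve every dye or treatment, and strains may differ, so retain both chambers. A response indicates ABCC-like transport but leaves the pump unidentified.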